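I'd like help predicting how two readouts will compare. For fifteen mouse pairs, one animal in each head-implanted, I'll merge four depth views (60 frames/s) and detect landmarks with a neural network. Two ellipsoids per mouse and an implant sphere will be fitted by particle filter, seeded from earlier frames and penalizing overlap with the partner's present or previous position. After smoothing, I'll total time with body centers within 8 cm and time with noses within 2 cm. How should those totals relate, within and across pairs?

I'll start with the geometry. A mouse's nose is roughly 4 cm from its body center, so a straight head-on encounter can put the noses within 2 cm while the centers are 8 to 10 cm apart. Some nose time will therefore fall outside body time. To reverse the totals, though, those usually brief encounters would have to outlast all the flank sniffing, passing and resting together with noses apart, which seems unlikely.

I also wonder whether the overlap penalty could push the fits apart and erase contacts. At 60 frames/s, a mouse moving at 20 cm/s travels about 3 mm per frame, so its previous position adds very little excluded space, and less during slow sniffing. Noses can also be well within 2 cm without any overlap. The penalty and modest smoothing might trim borderline events, but would need to cause errors approaching a centimeter to matter much.

I expect body-center time to exceed nose time in essentially every pair, probably by severalfold as a rough estimate, without strict frame-by-frame nesting. Across the fifteen pairs, the totals should correlate positively, since both grow with time spent together. The ratio will vary with interaction style, with pairs that follow or rest head-to-tail accumulating disproportionately more body time.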